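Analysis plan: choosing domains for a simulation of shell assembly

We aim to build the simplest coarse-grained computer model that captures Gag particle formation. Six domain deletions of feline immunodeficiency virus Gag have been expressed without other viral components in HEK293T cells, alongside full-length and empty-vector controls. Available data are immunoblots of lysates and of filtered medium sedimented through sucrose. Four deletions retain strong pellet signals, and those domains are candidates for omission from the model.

No domain will be omitted until electron microscopy shows that Gag lacking it forms particles. Strong pellet signals can persist when assembly has failed, so selection by blot alone could remove something the model needs. The frequency of this error is unknown, and all four candidates will be checked.

All constructs and controls will be fixed about 48 hours into independent transfections and thin-sectioned. We will score cell surfaces, cytoplasm and extracellular space against the roughly 100 nm shells expected of full-length Gag. Matched blots will give release of pelletable Gag as 100 × (mutant pellet/lysate) / (full-length pellet/lysate). Where blot and sections conflict, the pellet will also be imaged.

A domain will qualify for omission when its deletion yields a band, spherical buds and free particles. It will be retained when only dense patches or other aberrant structures appear, however high the release. Such failure will not justify assigning it specific contacts, since misfolding is an alternative explanation. Domains without adequate images will remain in the model, marked as undetermined.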